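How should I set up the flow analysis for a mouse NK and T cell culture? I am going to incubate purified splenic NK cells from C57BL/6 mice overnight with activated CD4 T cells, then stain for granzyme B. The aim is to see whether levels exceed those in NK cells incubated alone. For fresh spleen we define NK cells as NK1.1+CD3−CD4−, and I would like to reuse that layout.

Test the layout before reusing it. Healthy human NK cells cultured for three days with autologous, bead-activated CD4 T cells become roughly 5–40% CD3-positive, with many also CD4-dim, so a gate like yours discards real NK cells. That does not establish the same for mouse cells overnight, but neither difference guarantees safety.

Confirm NK purity, then label before mixing. The human recipe is 5 µM CFSE for 10 minutes at room temperature, followed by washing. Culture the labelled cells alone and with T cells for your overnight period, disperse the clumps, and stain.

Select live, CFSE-positive singlets, keeping CD3-positive and CD4-dim events. Put aside any with T cell levels of CD4 as likely doublets or contaminants. For each condition, divide the number your old gate rejects by the total retained. This reveals whether cells are being lost, though not the mechanism.

Keep the old layout only if losses stay low and both gates give the same granzyme B readout in several mice. If co-culture clearly increases the loss, gate on CFSE throughout.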